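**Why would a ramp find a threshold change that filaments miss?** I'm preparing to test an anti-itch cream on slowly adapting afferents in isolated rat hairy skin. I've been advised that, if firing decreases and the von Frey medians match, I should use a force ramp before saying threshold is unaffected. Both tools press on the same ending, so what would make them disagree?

The reason is unsettled. Threshold depends on contact area and loading rate, and a ramp might gain its advantage from a broad tip that loads the field evenly, or from having no gaps between forces. Sometimes a treatment may simply be too weak to move threshold. The advice rests on a small amount of mouse work rather than a head-to-head trial of the tools.

In mouse skin-nerve recordings, a treatment can lower firing while filament medians remain identical, and such a tie does not demonstrate equal thresholds. Ramps detect threshold increases in slowly adapting fibers of mouse glabrous skin. Assume that a tie is just as uninformative in rat hairy skin, and take the mouse settings as starting values.

Apply a flat 0.8 mm tip under force feedback, climbing from zero at 10 mN per second to 100 mN. Read the force when the first spike appears. Within each fiber class, estimate the cream's effect with a confidence interval. List threshold as unresolved until that interval excludes a change large enough to matter.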